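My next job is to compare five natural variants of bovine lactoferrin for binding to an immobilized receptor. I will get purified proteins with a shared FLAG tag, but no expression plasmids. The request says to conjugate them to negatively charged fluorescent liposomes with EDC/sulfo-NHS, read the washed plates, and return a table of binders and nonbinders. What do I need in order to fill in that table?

A dark well tells me that the conjugate failed to bind, which leaves open whether the protein can. Among variants of a viral receptor-binding domain, this coupling can erase one functional protein's signal and spare another with matching lysines. I can't say whether lactoferrin is vulnerable, so I'll hold back some of each sample.

Any silent variant goes, unconjugated, into a receptor ELISA beside a working one, with serial dilutions, anti-FLAG detection and blocker-only wells. If it stays silent, I'll look at folding and aggregation and request fresh material. If both bind, I'll change the attachment for all five.

My preference would be a common biotinylated C-terminal Avi-tag, but without plasmids I can't readily retag. I'll first try two to five equivalents of NHS-biotin for two hours at 22 °C, adjust as needed, clear the free biotin, and load equally onto one neutravidin-liposome batch. I should allow for much weaker signals and resist adding a large excess of reagent, which can abolish binding.

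I'll write "nonbinder" only where sound, uncoupled protein also fails.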